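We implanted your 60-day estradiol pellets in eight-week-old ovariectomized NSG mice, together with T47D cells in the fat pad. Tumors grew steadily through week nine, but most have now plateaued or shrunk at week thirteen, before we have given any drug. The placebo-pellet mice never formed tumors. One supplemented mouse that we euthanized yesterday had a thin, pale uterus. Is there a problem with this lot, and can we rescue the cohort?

The pellets have most likely just run out. Sixty days is about eight and a half weeks, so growth through week nine suggests the lot performed as intended. The thin, pale uterus indicates estrogen withdrawal, and your placebo group confirms that these tumors depend on it.

The cohort can probably be rescued, because T47D tumors generally resume growth when estradiol returns. Once your protocol covers it, implant a fresh pellet of the same dose at a new subcutaneous site. If you need more than eight further weeks, use a 90-day pellet with a similar daily release, or schedule replacement around day 50 to 55. Check first for urine scald or a distended bladder, and keep checking as exposure lengthens.

Measure twice weekly and expect regrowth in roughly two to four weeks. Randomize only after two or three successive increases, balancing for size and prior shrinkage, since withdrawal could otherwise pass for a drug response.

If tumors have not responded by four weeks, examine a uterus and a tumor. A uterus that is still thin points to failed delivery, so look for a lost pellet and send us the lot number. A plump one means estradiol is arriving, and if little viable tumor remains, I would start a new cohort.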